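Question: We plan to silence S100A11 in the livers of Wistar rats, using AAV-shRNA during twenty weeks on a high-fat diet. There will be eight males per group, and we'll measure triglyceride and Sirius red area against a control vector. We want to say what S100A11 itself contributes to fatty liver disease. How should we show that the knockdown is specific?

Best answer: Your claim concerns a single member of a protein family after months of suppression in a living organ. Specificity has to hold under those conditions. Chronic loss of one protein is sometimes followed by loss of a relative, which goes unseen if you measure only RNA or test only briefly in a dish.

The candidate for you is S100A10. In mice, lowering it reduces fibrosis, so an unnoticed drop could make your Sirius red result overstate the role of S100A11. Your triglyceride result could err either way, because labs disagree on whether S100A10 loss relieves or worsens steatosis.

In Pten-deficient mouse liver, prolonged S100A11 knockdown can remove part of the S100A10 protein while its mRNA stays level. Three days of siRNA in hepatocytes doesn't reveal this. The mechanism is unknown, so in rats it is only a suspicion, though a cheap one to test.

Collect treated and control livers at about a month and again at twenty weeks. Run westerns and RT-qPCR for both S100A11 and S100A10 on each liver, using antibodies that distinguish the rat paralogs. If S100A10 protein holds at both times, this concern is answered. If it drops, add rats with S100A10 alone knocked down, ideally to the same degree, and find out which way liver fat moves on your diet.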